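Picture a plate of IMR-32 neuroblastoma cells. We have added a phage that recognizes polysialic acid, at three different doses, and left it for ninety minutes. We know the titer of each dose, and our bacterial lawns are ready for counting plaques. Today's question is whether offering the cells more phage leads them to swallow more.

Most people would first strip the surface with acid or protease, but capsids are often tougher than cells. Acid can injure cells yet leave phage attached, and proteases achieve only partial inactivation. The survivors then masquerade as uptake.

So we offer a decoy. Bathe the cells in medium with 1 mg/mL soluble polysialic acid at 37 °C, using three fresh changes of five minutes each. Rinse away the released phage with five PBS washes. At every dose, titer lysed cells and identically handled unlysed cells, then subtract the latter count, which should be much smaller.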